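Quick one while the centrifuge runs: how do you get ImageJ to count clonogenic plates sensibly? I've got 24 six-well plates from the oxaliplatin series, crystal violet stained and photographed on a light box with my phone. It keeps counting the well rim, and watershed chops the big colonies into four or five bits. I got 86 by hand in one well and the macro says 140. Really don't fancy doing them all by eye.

Crop out the rim and turn watershed off, since splitting big colonies probably explains most of your extra 54. In Fiji, I'd set the macro up like this:

- Split the channels and keep green, which gives good contrast for crystal violet.
- Run Subtract Background with "Light background" ticked and a radius larger than your biggest colony, then a Gaussian blur of about 2 pixels.
- Place a circular ROI just inside the rim, keeping its size constant. Threshold within it, using Otsu on control wells to choose a fixed cutoff, because automatic thresholds invent colonies in empty wells.
- Convert to a mask, clear outside the circle, then Fill Holes. That order stops the rim from filling the whole well.
- Run Analyze Particles with circularity 0.2 to 1.0 and a minimum area matching a 50-cell colony checked under the microscope. Set the scale from the well diameter, about 35 mm, if your phone height varied.

Hand-count six wells across the dose range, and if agreement is within about 10% with no dose trend, batch the rest and save the overlays. If touching colonies now cause undercounting, use the Adjustable Watershed plugin with a higher tolerance. For badly merged wells, run ColonyArea across the series and report area coverage.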